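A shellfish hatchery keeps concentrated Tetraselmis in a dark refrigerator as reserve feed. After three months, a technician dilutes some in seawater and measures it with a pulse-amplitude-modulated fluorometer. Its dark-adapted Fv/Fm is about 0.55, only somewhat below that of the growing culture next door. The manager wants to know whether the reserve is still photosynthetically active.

Begin with the origin of the signal. After a fixed dark period of at least five minutes, functional photosystem II centres are open and fluorescence is at its minimum, Fo. A saturating flash closes them and raises it to Fm, giving Fv/Fm = (Fm − Fo)/Fm.

Multiplying both readings by the same factor leaves this ratio unchanged, so cells that stop fluorescing simply drop out of it. Nor does a brief flash require electrons to keep flowing. Stored algae can therefore give a respectable ratio while sustaining no measurable transport.

Continuous light exposes the difference, because centres reopen only by passing electrons onward. If they cannot, steady fluorescence F approaches the flash maximum Fm′, and the operating yield Y = (Fm′ − F)/Fm′ approaches zero.

Electron flow scales with yield times irradiance E. Assuming that the two photosystems share light equally, the relative rate is rETR = 0.5 × Y × E. Measure it on the same sample at nine increasing irradiances, for 20 seconds each, over a range that saturates the growing culture. This rapid light curve is the deciding test.

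A measurable response rises, saturates and may decline, so fit rETR = E/(aE² + bE + c). The reciprocal is aE + b + c/E, which is smallest at E = √(c/a). Hence rETRmax = 1/(b + 2√(ac)). Compare this with the value before storage, or use fresh culture as an approximate reference.

If no response appears, verify the instrument with filtered medium and active cells, then record transport as undetectable. Count pigmented and unpigmented cells and look for collapse or fungal parasites, although green colour cannot establish activity. Distinguishing dormancy from death takes repeated curves over a week or more in good growing conditions.

How soon the two measures part in this alga, if at all, is uncertain, so follow the next batch weekly from day zero. Without a curve, the technician can report only persisting variable fluorescence.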